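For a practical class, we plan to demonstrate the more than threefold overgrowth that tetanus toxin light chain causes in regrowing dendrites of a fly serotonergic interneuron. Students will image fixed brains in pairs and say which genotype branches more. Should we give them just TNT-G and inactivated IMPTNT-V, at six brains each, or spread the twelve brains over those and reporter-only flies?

Use of a treated group as the only baseline does invite a question, since a baseline that drifts toward the treatment conceals part of its effect. Bare steel, for example, can reduce virus recovery so much that an antiviral coating seems to add nothing.

To conceal an effect altogether, though, the drift must be comparable to it. IMPTNT-V can slightly alter branching, possibly through residual activity, and that could mask a subtle phenotype. Your students are looking for a more than threefold change, in dendrites where the control's shift is small by comparison, and need only name its direction.

For an effect this large, two groups suffice. Take your first option, with six brains each of TNT-G and IMPTNT-V sharing a driver, reporter and background, and have the class count dendritic branch points and compare them directly.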